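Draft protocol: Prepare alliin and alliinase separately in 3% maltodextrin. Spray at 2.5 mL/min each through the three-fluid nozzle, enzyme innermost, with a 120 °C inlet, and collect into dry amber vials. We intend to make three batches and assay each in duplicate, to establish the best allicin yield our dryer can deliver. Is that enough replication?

Comments: Every batch places a catalyst where the droplet solidifies last, surrounded by a smaller, faster-diffusing reactant. Such a layout can let the reaction begin before drying ends, and replication cannot expose a loss common to all runs.

Here alliin probably penetrates to alliinase that is still working. Your batches could agree closely and yet set a benchmark more than 20% too low. Three is a reasonable start once the feeds are reversed, as early conversion costs more than exposing the enzyme does.

1. Connect alliin to the inner channel and alliinase to the outer.
2. Make three independent batches, holding the outlet at or below 50 °C.
3. Dissolve duplicate samples and assay after an hour.
4. Accept the mean as your benchmark if it matches a blend of separately dried powders at identical loadings.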